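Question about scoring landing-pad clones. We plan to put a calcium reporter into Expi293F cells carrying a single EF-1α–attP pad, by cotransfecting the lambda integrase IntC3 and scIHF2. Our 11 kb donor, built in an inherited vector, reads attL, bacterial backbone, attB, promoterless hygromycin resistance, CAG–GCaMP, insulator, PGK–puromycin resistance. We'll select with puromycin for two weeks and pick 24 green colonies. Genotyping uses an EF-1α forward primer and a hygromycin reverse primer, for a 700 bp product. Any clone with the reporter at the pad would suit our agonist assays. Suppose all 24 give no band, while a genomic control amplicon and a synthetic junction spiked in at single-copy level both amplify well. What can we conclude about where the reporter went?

The genomic control and single-copy spike make poor DNA or an insensitive PCR unlikely. These clones therefore probably lack the short EF-1α–hygromycin junction expected from attP recombining with attB. Whether that junction is the only way into the pad is a separate matter.

Puromycin resistance and GCaMP have their own promoters, so both can work wherever the donor lands. After a few days of selection, free plasmid could explain green survivors. After two weeks and colony growth, integration is more likely, but longer selection would do nothing to favor the pad. Random insertion is a real candidate.

The donor also carries attL, however. IntC3 has relaxed requirements compared with wild-type integrase, and attL contains the same crossover core, so I cannot assume that it is inert. Recombination between attL and the pad's attP would insert the whole plasmid from a different starting point. With the sites oriented as listed, EF-1α would be followed by the bacterial backbone, then attB, hygromycin resistance and the intact reporter. That clone would be green, resistant and suitable for the agonist assays.

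If the backbone were only a hundred bases long, this would show up as a slightly larger band. At several kilobases, an extension time chosen for 700 bp would probably yield nothing, while the short synthetic junction would still amplify perfectly.

The donor's attL and attB could also recombine with each other and drop the backbone. The resulting reporter circle should still put hygromycin resistance beside EF-1α on entering the pad, so that does not explain the blanks. Occasional junction deletions are a poor explanation for all 24. The sample size suggests that the intended product makes up less than roughly one in eight selected clones, but sets no limit on products the primers miss.

I would record the reporter's location as unresolved and keep all 24 clones. The one check I would run is PCR on the existing DNA with the EF-1α primer and a reverse primer just inside the backbone beside attL, sequencing any product. I am confident that the expected junction is absent, but entry through attL remains an untested possibility.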